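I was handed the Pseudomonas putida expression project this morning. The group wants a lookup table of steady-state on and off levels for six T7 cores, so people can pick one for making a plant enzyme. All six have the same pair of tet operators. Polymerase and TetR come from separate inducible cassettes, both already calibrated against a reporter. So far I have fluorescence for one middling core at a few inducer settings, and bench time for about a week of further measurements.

I should model the off level as background plus a leak proportional to drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. An ordinary repression curve would send all six cores to background, and a constant floor would flatter the strong ones. So I will fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

First I need every construct measured without polymerase, to establish background β and catch accidental host promoters. Then I will titrate polymerase on the reference core without TetR, fitting maximum α, K_A and m freely.

The measurement that matters most is a titration of TetR level R at fairly strong drive. Its transition gives K_R and n, and its plateau gives δ = (floor − β)/x, provided TetR is still rising there. These belong to our operator pair, so each remaining core needs only K_A, from unrepressed output at subsaturating polymerase.

This relationship comes from E. coli, and I cannot assume it holds in Pseudomonas. I will measure floors with a very different core and a second polymerase level. Floor minus β against x should form one line through the origin.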